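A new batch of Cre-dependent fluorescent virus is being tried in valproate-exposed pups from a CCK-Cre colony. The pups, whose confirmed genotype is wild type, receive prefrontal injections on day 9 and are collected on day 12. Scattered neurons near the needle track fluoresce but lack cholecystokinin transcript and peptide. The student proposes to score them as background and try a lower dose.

Fluorescent neurons without the marker can be real targets when a treatment has recently suppressed a Cre driver gene and Cre protein is still present. That explanation requires an animal that makes Cre. These pups inherited no Cre allele, so their neurons had none to retain, whatever valproate did to cholecystokinin. The student is right to score the signal as background. He should compare uninjected tissue to distinguish autofluorescence from Cre-independent viral expression, dilute the virus until leak is minimal, and confirm that the chosen dose still labels Cre-positive littermates efficiently.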